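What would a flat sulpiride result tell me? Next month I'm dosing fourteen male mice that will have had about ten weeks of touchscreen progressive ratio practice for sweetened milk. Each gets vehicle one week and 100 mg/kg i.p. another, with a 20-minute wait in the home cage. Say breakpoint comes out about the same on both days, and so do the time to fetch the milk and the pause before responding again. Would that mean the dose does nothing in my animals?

**Accepted answer**

No. You can get exactly that result from mice that are moving considerably less. At your dose and wait, practised males break the chamber beams at a rate around 30% lower, front and back, while all three of your readouts show no clear shift. Fetch time and pause are the customary motor controls, but they miss this effect.

It may be that heavily rehearsed, cued actions withstand dopamine blockade better than spontaneous movement does. It may also be that a somewhat slower mouse still gets to the same final ratio. You can answer your question without choosing between those ideas:

1. Save beam breaks from the task sessions themselves. You want a front beam 6 cm out from the screen and a rear one 3 cm from the magazine.
2. Divide each beam's count by the minutes the session lasted, so a long session doesn't pass for a lively mouse.
3. For every mouse, work out 100 × (drug/vehicle − 1). Do it separately for front rate, rear rate, breakpoint, fetch time and pause.
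4. Put a confidence interval on each average change and view them side by side. Watch the signs, because a slowed animal's rates go down while its times go up.

A clear drop in beam rates shows that the drug is doing something, however flat the rest looks. It doesn't prove that performance is intact. For that, the intervals on your task measures must be tight enough to rule out a change you would care about.

Repeat the analysis if you switch regimen, too. Raclopride at 0.3 mg/kg after the same wait takes breakpoint and activity down together.

So look at the beams before you write off the dose. If they drop and nothing else does, write: "Sulpiride (100 mg/kg, 20 minutes before testing) reduced activity, with no detected change in breakpoint or latencies."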